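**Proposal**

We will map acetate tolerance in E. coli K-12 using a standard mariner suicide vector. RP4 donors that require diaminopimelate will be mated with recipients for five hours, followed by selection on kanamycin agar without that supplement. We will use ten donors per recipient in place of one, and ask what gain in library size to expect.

**Review**

Donor carry-over is the obvious worry, but these donors cannot grow on your selection plates. My concern is turning a treatment up when its product must come through alive, since injury can overtake the benefit. Lung organoids driven hardest to differentiate show strong markers yet can yield few intact cells, for unknown reasons. Your extra donors could likewise deliver more DNA while leaving fewer mutants, so expect no assured gain, and possibly poorer gene coverage.

Your vector lacks entry exclusion, which leaves recipients liable to die from repeated mating. Please add RP4 trbK within the transposon, with expression signals active in the recipient, to protect cells once transfer occurs. Compare both vectors at 1:1 and 10:1 in triplicate, include donor-free survival controls, and base your forecast on edited cells per mating.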